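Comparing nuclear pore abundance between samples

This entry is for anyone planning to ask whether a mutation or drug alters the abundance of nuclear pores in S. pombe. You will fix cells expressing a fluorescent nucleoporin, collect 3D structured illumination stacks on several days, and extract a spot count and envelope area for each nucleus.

1. **Use one nucleoporin and one fluorophore throughout.** This matters most. Differently tagged strains give repeatably different counts, so using whichever stocks are handy can produce a false phenotype. The explanation is unsettled, but the rule holds regardless.

2. **Do not choose Alm1 or Nup211 for totals.** Expect Alm1 to leave about half the pores undetected. Nup211 is suspected of similar behaviour.

3. **Prepare a control with that marker every time.** Even a single strain's counts vary from run to run.

4. **Match cell cycle stage and freeze the detection settings.** Pore number climbs through interphase, and changing a threshold changes what is counted.

5. **Divide each count by envelope area, then by the run's mean control density.** Report these ratios across replicates, so that each result is tied to its own control. This works as a reporting convention but has not been shown to outperform raw densities.

6. **Check changes against total nuclear fluorescence per area, using unreconstructed images.** On the basis of simulations, counts typically run about 10–30% low. Higher density makes this worse, and clustering probably does too. Neither normalizing nor adding a marker reliably cures it. Do not report pore loss when the count alone decreases.

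7. **Repeat important comparisons with another marker and a control to match.** A tag's offset has not been shown to stay the same in all conditions.

8. **Test any pair of markers you are forced to mix.** Grow, fix and image the two tagged wild types in parallel on three days, and divide one mean density by the other for each day. This can expose an offset but cannot explain it. Good correlation between two tags in the same nuclei is no substitute, as correlated counts can still be offset. Accept the pair for those conditions only when the ratios' spread and distance from one are both small compared with your effect of interest. In every other case, maintain separate baselines.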